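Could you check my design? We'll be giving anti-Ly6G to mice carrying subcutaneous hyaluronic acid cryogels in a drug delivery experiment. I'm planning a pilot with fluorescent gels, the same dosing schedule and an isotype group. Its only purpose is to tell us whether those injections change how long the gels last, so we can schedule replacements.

Your two groups are enough. Neutrophils left in an implant matter when someone takes unchanged degradation to mean that neutrophils aren't needed. You're asking whether the injections alter gel lifetime, which your pilot measures directly, whichever cell does the work.

Randomize matched mice, dose exactly as in the main experiment, and image both groups on the same days. Normalize each gel to day 3, estimate its half-life, and report the group difference with a confidence interval. Then set your replacement dates from the anti-Ly6G group's curve.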